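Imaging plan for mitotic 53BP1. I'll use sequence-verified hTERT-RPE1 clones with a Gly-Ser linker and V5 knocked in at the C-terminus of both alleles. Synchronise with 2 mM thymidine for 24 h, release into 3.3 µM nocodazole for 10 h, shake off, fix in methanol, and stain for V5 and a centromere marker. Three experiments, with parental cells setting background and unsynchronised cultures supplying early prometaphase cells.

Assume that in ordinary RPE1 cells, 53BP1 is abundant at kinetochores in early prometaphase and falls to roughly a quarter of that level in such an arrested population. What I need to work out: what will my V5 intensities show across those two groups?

With both alleles tagged, all of your 53BP1 carries V5, so any effect of the tag would show directly. To change your result, it would have to weaken kinetochore recruitment substantially or prevent release during arrest. That seems unlikely. V5 is only 14 residues on a flexible linker, attached to a protein of nearly 2,000, and the region that directs 53BP1 to kinetochores is internal, hundreds of residues from the C-terminus. The tag's nearest neighbours are the BRCT repeats, which are not needed for that targeting. Expression from the native locus also avoids the excess protein that might obscure a decline.

The other question is whether staining reports the two groups equally. Methanol can extract soluble protein, but both groups receive the same fixative, and V5 is a linear epitope that generally tolerates it well. Erasing the difference would require roughly fourfold better detection in arrested cells, and there is no good reason to expect that. Background matters more for the dimmer group, but your parental cells measure nonspecific staining, and local subtraction around the centromere-defined regions will deal with diffuse tagged protein.

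Your V5 intensities should follow ordinary 53BP1, with bright kinetochore signals beside the centromere marker in unsynchronised early prometaphase cells and about a quarter of that background-corrected intensity in the nocodazole shake-off population. Expect some spread among the arrested cells, because they enter mitosis at different times after thymidine release and the latest arrivals should retain more signal. That spread is already part of the population figure you have assumed, so the plan should show the roughly fourfold drop as it stands.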